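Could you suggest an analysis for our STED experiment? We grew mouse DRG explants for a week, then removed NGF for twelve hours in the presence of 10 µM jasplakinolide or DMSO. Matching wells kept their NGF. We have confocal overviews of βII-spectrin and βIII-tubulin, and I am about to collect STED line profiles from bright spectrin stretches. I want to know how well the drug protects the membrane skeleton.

Spectrin can stay well ordered while covering less of the axon. Withdrawal alone scrambles it in place, whereas this dose preserves most of the lattice but empties some stretches. Profiling bright regions would therefore exaggerate protection on any microscope.

Choose your STED fields from tubulin, keeping to thin, single, distal axons. Proximal ones seem poorly periodic even when healthy, although evidence is sparse, so check your fed explants.

From the confocal overviews, calculate the fraction of tubulin centerline that carries spectrin. Align the channels, use a common background threshold, and confirm that shifting it preserves the group ranking. Count gaps only where tubulin is unbroken and sharp.

For order, autocorrelate the STED profiles in consecutive 1,900 nm windows, average per axon, and subtract the trough near 95 nm from the peak near 190 nm. Report this with and without empty windows, since absence can masquerade as disorder.

Present both scores for all four groups. The loss is known from only one preparation and dose, so let your fed, drug-treated explants establish its size.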